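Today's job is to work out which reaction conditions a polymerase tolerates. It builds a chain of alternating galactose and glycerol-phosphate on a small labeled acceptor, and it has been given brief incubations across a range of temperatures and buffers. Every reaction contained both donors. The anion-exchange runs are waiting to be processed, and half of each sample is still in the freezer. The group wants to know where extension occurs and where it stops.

My first instinct is to integrate the acceptor peak and treat its area as unreacted material. But that peak may also contain product. On short chains, the earlier elution caused by galactose can cancel the delay caused by glycerol-phosphate, even over five complete repeats. Conditions that merely slow the enzyme would appear to stop it, and flattening the gradient might not help.

So the frozen halves go onto 25% PAGE, diluted 1:1 with 2 M sucrose. First I need to confirm that this gel distinguishes known short products from starting material. Each gel gets an acceptor lane, and I need a standard-condition reaction plus controls omitting enzyme, acceptor or one donor. After imaging any fluorescence, I will develop the gel with Alcian blue and silver.

A condition passes if its ladder or smear requires acceptor and is distinct from the acceptor and single-transfer bands. I will save the column for one-donor tests and longer chains. Its blind range needs checking with my standards, because the evidence comes from a single column type and polymer family.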